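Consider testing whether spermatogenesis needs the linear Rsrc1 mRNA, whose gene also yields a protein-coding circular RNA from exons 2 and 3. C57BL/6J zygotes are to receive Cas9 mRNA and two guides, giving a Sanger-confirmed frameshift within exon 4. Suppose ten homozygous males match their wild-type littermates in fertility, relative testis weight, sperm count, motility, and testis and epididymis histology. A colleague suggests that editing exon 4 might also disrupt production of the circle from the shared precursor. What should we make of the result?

I picture a spermatocyte transcribing the edited gene. Its spliceosome pays no attention to reading frame, and exons 2 and 3 and the introns flanking them are intact, so it should still make the circle. A small lesion within exon 4 might nudge the balance of splicing, but is unlikely to abolish back-splicing. More importantly, suppose the circle did fall. The cell has still completed meiosis and become a working sperm. Collateral loss of the circle would complicate the attribution of a defect, but here I have no defect to attribute. To mislead me, it would have to cancel the harm from losing the linear product, which is far-fetched.

Next I follow the linear message to a ribosome. It meets a premature stop well upstream of the last exon junction, which should trigger decay, and surviving frameshifted copies cannot make full-length protein. Could exon skipping or a truncated product keep the cell going? That is possible with a frameshift allele, but the product would need to retain enough abundance and function to leave every measure normal. Nothing given points to that. Testis RT-PCR and a protein blot are the ordinary way to document the loss before calling the allele a complete null.

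Finally, I ask whether the cell could be living on protein made before the edit. These males have carried the mutation since the start of development, many divisions before any sperm formed, so no inherited supply would remain.

I would take the result at face value: the full-length protein encoded by linear Rsrc1 mRNA appears dispensable for spermatogenesis and male fertility under these conditions. The colleague's concern does not undermine that conclusion. Whether the circle is needed, or can cover for the linear product, is a separate question requiring its own disruption.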